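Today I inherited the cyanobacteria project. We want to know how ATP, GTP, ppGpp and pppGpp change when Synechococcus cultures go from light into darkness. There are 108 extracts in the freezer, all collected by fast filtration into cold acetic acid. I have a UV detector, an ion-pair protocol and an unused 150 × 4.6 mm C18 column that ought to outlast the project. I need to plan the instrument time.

Phosphate groups bind divalent metals, and a column fed cell extracts probably collects those metals. The ppGpp peak can consequently split within 30–50 injections, which I could mistake for a biological decline. That timing comes from limited E. coli experience, so I will establish mine by injecting ppGpp standard at the outset and every ten runs.

Solvent cleaning will not remove metals well. Provided the packing tolerates it, I will book a flush with 25 mL of 50 mM EDTA, pH 8.0, after every twenty injections. I need 20 mL of 5% acetonitrile beforehand and 30 mL straight afterward, followed by the organic wash and ion-pair reloading.

Maintenance may still leave pppGpp invisible and my light-grown ppGpp below detection. I will try realistic spikes first. If those fail, both compounds move to a 5 µm, 150 × 4.6 mm strong anion-exchange column, run at 1.5 mL/min in 0.36 M ammonium phosphate, pH 3.4, with 2.5% acetonitrile and read at 252 nm. ATP and GTP can stay on C18.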